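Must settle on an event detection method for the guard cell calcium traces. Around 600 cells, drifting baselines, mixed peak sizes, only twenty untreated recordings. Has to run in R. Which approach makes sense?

I'd use a rolling baseline followed by a threshold scaled to each cell's noise. It handles drift and mixed peak sizes and needs little tuning, which matters with only twenty controls.

Estimate the baseline with a running 20th percentile using caTools::runquantile. Make the window about five times your longest typical transient, perhaps 10 to 20 minutes for guard cells. Calculate ΔF/F0, or the ratio equivalent, and recentre quiet stretches on zero, since a low percentile sits slightly below the true baseline. Estimate noise before smoothing as mad(diff(x))/sqrt(2), which is barely affected by slow peaks.

Smooth lightly with signal::sgolayfilt over five to seven points. Using rle, find stretches above 1.5 times the noise, and keep those that reach four times the noise and last at least three frames. The two thresholds stop a noisy peak from being counted repeatedly. Split overlapping peaks only when the dip between them exceeds about three times the noise.

Use the untreated recordings to check the settings, remembering that guard cells can spike spontaneously, so tuning to zero events would discard real signals. Add simulated peaks of known size to their quiet stretches to find your detection limit. Then hand-mark about thirty traces across conditions with the labels hidden, tune on half and test on the rest. Freeze the settings, and confirm that your conclusions hold at thresholds of three and five. Check that noise is similar between groups too, because dimmer cells will appear to have fewer events.

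If recordings are too short for the rolling window, use asymmetric least squares from the baseline package. Sustained plateaus can be absorbed by either method, so for those, extrapolate the pretreatment baseline and report area under the curve. For nearly continuous oscillations, period and power from WaveletComp are more useful than counts.

Compare event counts with a negative binomial model in glmmTMB, with plant as a random effect and log recording duration as an offset.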